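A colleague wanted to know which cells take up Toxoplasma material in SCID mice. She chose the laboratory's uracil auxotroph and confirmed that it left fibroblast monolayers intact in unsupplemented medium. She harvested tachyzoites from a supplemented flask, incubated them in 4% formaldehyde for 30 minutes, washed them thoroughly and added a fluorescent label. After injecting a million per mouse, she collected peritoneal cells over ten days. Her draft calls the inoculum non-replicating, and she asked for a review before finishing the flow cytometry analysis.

The description is correct, and she can finish the analysis as planned.

That wording deserves a challenge when living auxotrophs go into an immunodeficient host and the only evidence is their failure to grow without supplement. Some strains divide slowly on very little nutrient while remaining true auxotrophs. In that situation, a reviewer should ask how much uracil restores growth compared with a strain the host tolerates.

Her parasites were fixed in formaldehyde before injection. They cannot invade or divide, whatever nutrients the mouse supplies, so the claim rests on fixation. A uracil series would add nothing to it.

She should gate on single, viable host cells and set the fluorescence boundary with cells that received no labelled material. For each population, she should divide label-positive cells by total cells and report that fraction, treating each mouse as one replicate. Digestion and loss of dye may weaken the later signals, as in any uptake experiment. Writing "formaldehyde-fixed tachyzoites" in the legend will make the basis of her description clear.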